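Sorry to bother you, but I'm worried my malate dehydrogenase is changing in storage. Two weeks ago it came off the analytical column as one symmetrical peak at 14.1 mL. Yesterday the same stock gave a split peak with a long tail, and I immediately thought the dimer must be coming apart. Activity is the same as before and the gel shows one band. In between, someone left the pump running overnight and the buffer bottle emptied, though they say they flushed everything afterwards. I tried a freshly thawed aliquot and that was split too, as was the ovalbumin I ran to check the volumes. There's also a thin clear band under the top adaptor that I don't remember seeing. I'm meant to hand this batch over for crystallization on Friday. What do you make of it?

Your enzyme is very probably fine, and the column is the problem. Ovalbumin split too, and that clear band is almost certainly a gap where the bed settled after the bottle ran dry. A gap or channel distorts every peak.

Purge the pump, run two or three column volumes of degassed buffer through slowly, then lower the adaptor onto the bed without trapping air. Inject 100 µL of 1% acetone. If it gives one sharp, symmetrical peak, rerun ovalbumin and your stock, allowing for slightly earlier elution. If it still splits, the column needs repacking or replacing, so borrow another for now.

I'd keep Friday's handover, with one clean trace or a quick DLS reading for reassurance. Warn the other users before they start doubting their proteins too.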